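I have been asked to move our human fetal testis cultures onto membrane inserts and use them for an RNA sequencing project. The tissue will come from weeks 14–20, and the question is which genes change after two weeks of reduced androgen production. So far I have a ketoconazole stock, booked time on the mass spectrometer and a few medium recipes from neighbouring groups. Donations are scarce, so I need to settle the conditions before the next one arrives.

The sequencing will only answer the question if the treated tissue really becomes short of androgen. My instinct is to put hCG in every well, since it drives these Leydig cells in the body. But 1 µM ketoconazole only partly blocks synthesis, and stimulation may make up the shortfall. I could end up sequencing two groups with much the same testosterone. Inserts would not remove that risk.

Nor should I need the boost. Tissue of this age makes enough testosterone unaided to reveal inhibition over a fortnight's collection. Here is what I will do.

1. I will make MEMα with 10% fetal bovine serum, 2 mM each of glutamine and pyruvate, and 1× insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin. It will contain neither hCG nor LH.
2. I will share each donor's 1 mm³ pieces between vehicle and 1 µM ketoconazole, matching DMSO at 0.1%. A few additional vehicle wells will get 1 IU/mL hCG to test responsiveness.
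3. I will collect and replace all medium every 48 hours for 14 days, keeping one pool per piece. Inserts need more medium than 40 µL drops, so I must check that the diluted steroids remain quantifiable.
4. I will assay testosterone and androstenedione by LC-MS/MS, compute 100 × (1 − treated/that donor's vehicle mean), and run paired tests within age groups.
5. I will sequence only after confirming a fall, which may be just a third or so. If it is weak, I will pilot several doses while checking cords, cleaved PARP and BrdU, since 10 µM can disrupt cords.

Experience with hCG varies between labs, and I don't know whether low doses interfere. My first run will therefore compare drug and vehicle both with and without it. If few genes eventually change, I must remember that modest suppression could explain that as well as tissue age could.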